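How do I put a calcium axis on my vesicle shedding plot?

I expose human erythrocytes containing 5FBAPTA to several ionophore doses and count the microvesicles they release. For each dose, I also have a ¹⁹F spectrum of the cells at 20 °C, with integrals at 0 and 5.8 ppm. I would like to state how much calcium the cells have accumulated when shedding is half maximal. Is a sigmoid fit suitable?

Your 20 °C acquisition matters more than the curve shape. In erythrocytes, that temperature hides an apparently protein-bound calcium–chelator complex holding around a third of the chelated calcium, so your midpoint would come out low. Wash fresh samples without calcium, lyse them, and collect relaxed spectra at 37 °C. Add the broad 7.3 ppm area to the 5.8 ppm area, divide by all three areas combined, and multiply by total chelator. Subtract starting calcium, then fit your sigmoid. The hidden share is uncertain, so measure it at every dose.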